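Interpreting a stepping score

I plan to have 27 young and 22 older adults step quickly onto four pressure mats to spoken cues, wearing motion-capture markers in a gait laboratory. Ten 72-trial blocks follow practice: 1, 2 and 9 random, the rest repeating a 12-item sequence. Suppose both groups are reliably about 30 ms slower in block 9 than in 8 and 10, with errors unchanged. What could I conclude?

Your mats register the time from a spoken cue to a step, which includes recognising the word, choosing a foot, shifting weight and moving. If nobody learned anything about the order, block 9 should fall roughly between blocks 8 and 10. General practice or accumulating fatigue would not produce a slowdown that appears with the random block and disappears when the sequence returns.

The laboratory and markers might make people step cautiously, especially the older adults. However, that caution applies in all three blocks and largely cancels in the comparison. To create your effect, it would have to rise only in block 9, when nothing changes except the order. Unchanged errors also give no sign of a trade between speed and accuracy. Caution might alter the size of the effect somewhat, but it is unlikely to explain it.

Random blocks could also contain more awkward transitions, such as successive steps with the same foot. If the share of these rose by ten percentage points, each would need to cost about 300 ms extra to account for the whole difference. That is unlikely with reasonably balanced lists, and you can check it by comparing matching transitions in your existing data.

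You could conclude that both young and older adults learned regularities of the repeating sequence and used them to step about 30 ms faster, beyond general practice gains. The similar scores would not by themselves prove equal learning in the two groups, or show that it was unconscious or lasting.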